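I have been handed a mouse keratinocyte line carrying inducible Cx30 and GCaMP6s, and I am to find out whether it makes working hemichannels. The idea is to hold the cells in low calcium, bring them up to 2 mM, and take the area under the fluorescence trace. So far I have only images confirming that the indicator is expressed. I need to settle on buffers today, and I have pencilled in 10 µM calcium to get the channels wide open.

I should rethink that number. In Cx26 keratinocytes, most of the area comes from a wave peaking 2–3 minutes after the brief initial spike, possibly through intracellular amplification. Starting at 20 µM can erase it, so opening more channels could cost me sensitivity. That is thinly documented, and my line may differ. I will try 20, 60 and 100 µM for 15 minutes, each with and without 100 µM flufenamic acid, on fresh cultures. I will look for the wave and keep whichever concentration best separates blocked from unblocked areas.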